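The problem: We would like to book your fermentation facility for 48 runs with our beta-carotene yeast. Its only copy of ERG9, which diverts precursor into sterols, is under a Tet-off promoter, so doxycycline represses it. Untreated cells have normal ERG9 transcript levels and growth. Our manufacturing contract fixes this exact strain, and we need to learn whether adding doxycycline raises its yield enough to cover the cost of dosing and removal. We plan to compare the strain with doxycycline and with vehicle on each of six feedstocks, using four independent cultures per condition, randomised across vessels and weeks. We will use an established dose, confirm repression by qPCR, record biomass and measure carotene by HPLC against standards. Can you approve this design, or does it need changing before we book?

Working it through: Your decision will rest on the difference in carotene yield between dosed and undosed vessels, so what matters is whether that difference could appear here without being real in manufacture.

The HPLC peak comes last in the chain. Doxycycline is yellow, but it is far more polar than beta-carotene and absorbs mainly at shorter wavelengths, so it should not be counted as product. Before that comes extraction. Sterol depletion can alter membranes, but the usual complete cell disruption and solvent extraction leave little room for that to masquerade as production. Before that comes growth. Repression could raise carotene per cell while reducing the number of cells, but you record biomass and can see whether output per vessel really improves.

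Further back, doxycycline might act through something besides ERG9, such as mitochondrial function. A strain without the Tet-off promoter would help if you were claiming a mechanism. Your contract fixes the strain, however, and any such effect belongs to the treatment you would be paying for. That control could not change your decision. Nor is there a sign that the promoter has handicapped your baseline, since untreated transcript levels and growth are normal, and this untreated strain is your actual commercial alternative.

A feedstock might bind or inactivate some of the drug, but your qPCR would reveal weak repression, and each feedstock has its own vehicle comparison. Differences between vessels and weeks are covered by randomisation. Four independent cultures per condition will not resolve tiny gains on a single feedstock, but they are reasonable for finding substantial ones, and you have 24 cultures per treatment for the overall effect.

None of these possibilities gives me a reason to alter the experiment, and I am confident that it measures the gain you need to set against dosing and removal costs. The design is approved as written, so please go ahead and book the 48 runs.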